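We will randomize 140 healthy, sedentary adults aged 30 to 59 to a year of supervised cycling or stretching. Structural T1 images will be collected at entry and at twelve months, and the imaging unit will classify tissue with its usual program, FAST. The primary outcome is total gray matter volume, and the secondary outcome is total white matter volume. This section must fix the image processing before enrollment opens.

Tissue priors will be built from our own participants, starting from segmentations made without any priors. Standard MNI priors will be excluded at every stage. Initializing FAST with them gives poorer agreement with manual gray and white matter labels than using none, a penalty that probably goes beyond age mismatch. Averaging MNI-seeded results into trial priors would remove only part of the error and pass the rest into our outcomes.

1. Participants will be grouped by entry age into 30–39, 40–49 and 50–59, with the arms pooled. Five-year groups perform much the same, so decades suffice.
2. Every baseline image will be brain-extracted, bias-corrected and segmented without priors. Its partial volume maps will be retained.
3. Images will be scaled so that pure gray matter averages 100. Within each age group, they will be rigidly aligned and averaged into a starting template.
4. Each template will be refined by repeated nonlinear registration and averaging in ANTS, at 50×0×0 iterations, then 50×50×0, then 50×50×50 until the root mean square difference between successive templates levels off.
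5. The final transforms will be applied to the partial volume maps, which will be averaged by tissue to give that group's priors.
6. The appropriate priors will be registered to each participant's images from both visits. FAST will be rerun with the priors supplied through `-A` and the transform through `-a`.
7. All of these runs will include `-P`, which retains the priors in the final classification. Matching for age offers no clear advantage when priors only start the fit.

We expect closer whole-brain agreement with manual labels than MNI initialization would give for both tissues. Relative to the first pass, we expect improvement in gray matter and no clear change in white. Since gray matter is primary, the arms will be compared using volumes from the second pass.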